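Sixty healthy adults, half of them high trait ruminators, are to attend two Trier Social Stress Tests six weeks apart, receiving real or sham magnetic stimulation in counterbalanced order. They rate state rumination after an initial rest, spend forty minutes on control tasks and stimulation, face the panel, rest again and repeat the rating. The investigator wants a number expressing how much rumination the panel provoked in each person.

The usual approach subtracts the initial score A from the final score C, but this credits the panel with everything that happened in between. Introduce a rating B immediately before the stressor:

C − A = (B − A) + (C − B).

A negative first term can cancel or outweigh a positive second term. So measure B and examine both C − B and C − A, retaining the latter because it compares two ratings that follow rest.

Next, allow for noise. With baseline standard deviation SD and reliability r, each rating has error variance SD² × (1 − r). Subtracting ratings with independent errors doubles this, giving the index (post − pre) / (SD × √(2 × (1 − r))). Fix the denominator across visits. Error alone sends about 2.5% above 1.96 and 2.5% below −1.96, so count each tail by baseline, visit and trait group.

On repetition, C − A may show almost no reliable increases, and decreases in a third of high ruminators, despite rising heart rate. Whether earlier drift explains this at second visits remains unconfirmed. Inspect both terms before inferring failure or reversal.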